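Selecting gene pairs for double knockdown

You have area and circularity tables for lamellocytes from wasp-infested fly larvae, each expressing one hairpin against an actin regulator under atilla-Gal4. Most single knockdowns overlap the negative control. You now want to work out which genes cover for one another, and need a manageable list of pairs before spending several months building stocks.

Repeat the single knockdowns with Tep4-Gal4 before pairing anything. Apparent redundancy may just be protein left behind by the late, weaker atilla-Gal4. Tep4-Gal4 starts in progenitors and stays strongly active in lamellocytes. Require stellate cells from frl, Rac2 or Cdc42 RNAi as proof that the assay works, since WAVE or Arp2/3 knockdown will not change lamellocyte outlines. Efficiency is untested for most targets, so use available antibodies to confirm loss from lamellocytes while nearby plasmatocytes retain signal. Build pairs from related genes whose proteins disappear without affecting shape.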